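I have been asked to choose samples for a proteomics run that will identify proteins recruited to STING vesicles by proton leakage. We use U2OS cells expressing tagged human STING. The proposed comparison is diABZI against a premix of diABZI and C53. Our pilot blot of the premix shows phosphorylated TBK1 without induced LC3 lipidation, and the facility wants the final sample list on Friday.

I must move C53 addition to the Golgi peak, before LC3 puncta develop. That should be about 60 minutes after diABZI, which I will confirm by STING and GM130 staining.

Premixing can leave STING stuck in puncta upstream of the Golgi, where it still activates TBK1. Our pilot therefore cannot show that both samples contain the same compartment, and my supposed proton-dependent hits might just reflect location.

Not every lab sees this arrest, so I will image both schedules. I will submit delayed-addition samples once confocal imaging confirms passage through the Golgi.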